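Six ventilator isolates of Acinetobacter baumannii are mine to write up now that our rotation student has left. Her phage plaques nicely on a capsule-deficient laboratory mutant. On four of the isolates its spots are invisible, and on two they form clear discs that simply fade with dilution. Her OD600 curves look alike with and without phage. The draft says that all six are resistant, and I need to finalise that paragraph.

I can't say resistant yet, because neither lawns nor turbidity reliably reveal replication in broth. I need to count progeny, using the mutant as my indicator.

Each isolate gets triplicate LB cultures seeded with 10^4 PFU/ml, grown for three days with two daily 1:100 transfers. Dilution alone leaves roughly 1 PFU/ml, too little to see in a spot. If filtered samples keep plaquing on the mutant, the phage replicates in that isolate. I'll check that a known host amplifies it, that it washes out of sterile broth, and that uninfected cultures yield no plaques.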